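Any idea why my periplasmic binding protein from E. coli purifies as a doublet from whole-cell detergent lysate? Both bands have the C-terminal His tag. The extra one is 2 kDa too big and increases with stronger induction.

The extra band is most likely the precursor with its signal peptide still attached. A signal peptide adds about 2 to 3 kDa, and strong induction saturates export through the Sec machinery, leaving uncleaved protein in the cytoplasm or at the inner membrane. Whole-cell lysis releases both forms, and both bind the resin because the tag is at the other end.

For the next prep, I would combine the first two changes below.

1. Slow down expression so that export keeps up. With an IPTG system, try 0.05 to 0.1 mM at an OD600 of about 0.6, then grow overnight at 18 to 25 °C. Compare a few small cultures first and choose the one with the most lower band.

2. Purify from the periplasm by osmotic shock. Resuspend fresh, unfrozen cells in 30 mM Tris pH 8, 20% sucrose and 1 mM EDTA for 10 minutes, pellet, then resuspend in ice-cold 5 mM magnesium sulfate for 10 minutes. Spin and keep the supernatant, adding buffer and salt before loading the column. Check the sucrose fraction too, but dialyse it before purification because EDTA strips nickel.

3. Blot the shock fluid beside the remaining cell pellet with anti-His. This is also the quickest diagnostic, since the lower band should be released while the upper stays with the cells. Intact mass or N-terminal sequencing will confirm the assignment if you need proof.

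If the upper band remains prominent even at low expression, inefficient cleavage is the next suspect. Check the construct for changes near the cleavage site, and restore the native junction or try a PelB or DsbA leader. Alternatively, delete the signal peptide and express the mature protein in the cytoplasm, which often gives excellent yields for binding proteins that need no disulfides.

Avoid using the mixed prep for quantitative binding measurements, because some precursor may be misfolded and make you overestimate the active concentration.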